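This method is for detecting pre-ribosomes bound to the exportin Crm1 in budding yeast extracts. Pulldowns in a standard buffer (20 mM Tris-HCl at pH 7.5, 150 mM potassium acetate, 5 mM MgCl2, 1 mM DTT, 0.2% Triton X-100) can yield no detectable pre-ribosomal RNA or protein, even from the known pre-40S and pre-60S cargoes. In the phosphate/NP-40 buffer below, Crm1-GFP recovers readily detectable 35S, 27S, 20S and 25S RNAs without added Ran.

One possibility is that the phosphate buffer preserves Ran-GTP, which promotes cargo binding. Alternatively, a component of the standard buffer may strip off weakly bound Crm1 independently of Ran.

Before trusting a negative result, check for the bait and its known cargo RNAs, 20S and 27S. If the bait is recovered without them, the absence of other pre-ribosomal partners is uninformative. Split tagged and untagged extracts between the two buffers, and compare RNA enrichment at similar bait recovery.

The first thing to try for missing cargoes is the complete phosphate buffer: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative.

One way to analyze RNA is to lyse cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. Mix 15 A260 units of extract in 250 µl with 500 µl of phosphate buffer containing 600 U/ml RNase inhibitor, with NP-40 at 0.2% final. Bind to 25 µl of anti-GFP beads for two hours at 4°C, then wash four times in phosphate buffer. Use one fifth for a bait Western blot and the rest for Northern blots. For protein partners, one option is to lyse directly in phosphate buffer with 0.5% NP-40 and dilute to 0.2% before binding.

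Include the 90S factor Pwp2 as a specificity control. In this buffer it recovers 35S and 23S, but not 20S, 27S or 25S.

For other exportins or organisms, include known cargoes and compare buffers before changing an established protocol. Keep magnesium when you need intact particles, as coprecipitation in EDTA does not establish integrity.

The standard buffer works for yeast assembly factors such as Pwp2, Tsr1 and Nop7. Keep it for these, and for Crm1 if it recovers the known cargoes. Otherwise, try the phosphate buffer and adopt it if it enriches them over the untagged control.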